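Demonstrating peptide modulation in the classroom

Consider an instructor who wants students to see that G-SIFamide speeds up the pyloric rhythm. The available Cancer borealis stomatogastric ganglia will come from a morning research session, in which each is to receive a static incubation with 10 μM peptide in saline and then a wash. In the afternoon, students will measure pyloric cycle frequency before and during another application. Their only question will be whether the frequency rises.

These ganglia are suitable, and an ordinary before-and-after comparison will serve. Whether a preparation can be reused depends on which output is wanted. A static incubation at 10 μM in saline, or at 1 μM in hemolymph, largely removes the peptide's ability to elicit the gastric mill rhythm afterward. An exercise on that rhythm would need a fresh ganglion for each strong treatment. This class measures only pyloric acceleration, which persists after such exposure.

The exercise runs in the usual way.

1. Superfuse the preparation with chilled saline and confirm that the recording shows clear pyloric bursts. Choose one easily recognized burst to mark each cycle.

2. Stop the flow and record a 15-minute incubation in plain saline. This supplies a baseline under the same conditions as the treatment.

3. Replace the solution with saline containing the peptide, starting at the same temperature, and record for another 15 minutes. Monitor temperature in both periods. A still well can warm by as much as 3°C, and warming itself quickens the rhythm.

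4. Select matching stretches of the two recordings. In each, divide the number of complete cycles by their total duration in seconds to obtain the frequency in hertz.

5. Subtract the saline frequency from the peptide frequency for each ganglion. Pool the class results as paired differences, treating the ganglion as the replicate, and report the mean change with a confidence interval.

Students should note the morning treatment in their methods and keep their conclusion to what they measured. A faster pyloric rhythm shows that the peptide modulates that rhythm. It says nothing about recovery of the gastric mill response, and an absent gastric mill rhythm does not mean that the demonstration has failed.

No further crabs need to be dissected for this purpose. The instructor should use the morning's preparations.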